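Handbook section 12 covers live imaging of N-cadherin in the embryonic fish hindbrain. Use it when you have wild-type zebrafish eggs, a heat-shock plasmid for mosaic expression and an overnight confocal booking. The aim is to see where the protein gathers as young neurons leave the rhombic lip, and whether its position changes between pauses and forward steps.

These movies come from extra protein made alongside native cadherin, so the addition must be passive.

1. Delete repeats EC2–EC4 to disable adhesion, since full-length fusions can stall neurons.
2. Swap the tail for mCherry, sparing the charged residues beside the membrane. A retained tail risks dominant-negative arrest, probably through catenin competition.
3. Preserve everything else, so the reporter reaches the surface and pairs with native cadherin.
4. Confirm colocalization and co-immunoprecipitation with tagged full-length cadherin, since localization depends on pairing.
5. Check that bright cells keep pace with unlabeled neighbors, because testing has been limited.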